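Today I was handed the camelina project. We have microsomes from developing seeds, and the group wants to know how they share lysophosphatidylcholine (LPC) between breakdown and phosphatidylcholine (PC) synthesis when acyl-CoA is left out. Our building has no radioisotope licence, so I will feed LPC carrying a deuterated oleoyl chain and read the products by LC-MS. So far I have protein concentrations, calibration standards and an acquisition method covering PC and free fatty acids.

These peaks arise when my tracer joins the LPC already in the membrane and enzymes draw on the mixture. Hydrolysis releases one chain, while transacylation puts chains from two LPC molecules into one PC. Changing the detector alters none of that.

My biggest decision is therefore the dose. A generous spike would give handsome peaks, but it could also shift the main product from PC to fatty acid.

First, I will quantify native LPC by TLC and gas chromatography of its methyl esters, using an internal standard. Multiplying nmol/mg by protein per tube gives E. Safflower's roughly 14 nmol/mg is only a guide for camelina.

Next, I will add an amount A just under E and sample over 15 minutes at 30 °C. Support for the dose effect is limited, with no known threshold, so I will also run 0.5, 1, 2 and 5 times E.

The acquisition method needs diacylglycerol (DAG) added, because new PC can move there quickly, probably by headgroup exchange. I will calibrate each lipid class and convert peaks to nmol of labelled chains, counting doubly labelled molecules twice. If T is labelled chains in PC plus DAG and H is labelled free fatty acid, my transacylated share is T/(T + H).

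Then I must allow for the unlabelled chains that also reacted. The labelled fraction of the substrate is f = stock enrichment × A/(A + E), so PC formed is about T/(2f). This assumes that tracer and native LPC mix and react alike. Skipping the correction would cost me about half the amount.

Finally, I will check the route with phospholipase A2. Roughly even positional labelling supports transacylation, whereas mostly sn-1 label suggests leftover acyl-CoA. A choline-labelled tracer should appear in PC and glycerophosphocholine, and labelled phosphocholine would point to phospholipase C as a DAG source. I will describe the outcome as partitioning in vitro.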